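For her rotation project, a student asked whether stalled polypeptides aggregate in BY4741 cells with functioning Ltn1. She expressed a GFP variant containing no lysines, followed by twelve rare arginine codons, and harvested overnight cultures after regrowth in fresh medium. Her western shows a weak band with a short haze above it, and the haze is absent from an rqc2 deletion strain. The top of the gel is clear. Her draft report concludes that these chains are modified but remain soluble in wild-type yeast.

Replace the GFP with a carrier that accumulates well without lysines, namely HA-tagged Protein A ZZ, before drawing that conclusion. Her haze supports CAT tailing, the addition of alanine and threonine by Rqc2. The clear upper gel is weak evidence of solubility, because lysine-free GFP is poorly abundant and this reporter can need proteasome inhibition plus immunoprecipitation to reveal aggregates. Misfolding is a possible cause, though unproven.

She should substitute arginine for every ZZ lysine, leave none in the tag or joins, and read through into a hammerhead ribozyme followed by in-frame GFP. The ribozyme belongs in the redesign because the benefit has not been traced to the carrier alone.

Her first blot should establish that carriers ending in a stop codon are similarly abundant with or without lysines. For the stalling versions, she should centrifuge at about 1,000 g for five minutes, boil in SDS, and transfer everything from the wells down. Aggregates should form a second, Rqc2-dependent smear well above the tails.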